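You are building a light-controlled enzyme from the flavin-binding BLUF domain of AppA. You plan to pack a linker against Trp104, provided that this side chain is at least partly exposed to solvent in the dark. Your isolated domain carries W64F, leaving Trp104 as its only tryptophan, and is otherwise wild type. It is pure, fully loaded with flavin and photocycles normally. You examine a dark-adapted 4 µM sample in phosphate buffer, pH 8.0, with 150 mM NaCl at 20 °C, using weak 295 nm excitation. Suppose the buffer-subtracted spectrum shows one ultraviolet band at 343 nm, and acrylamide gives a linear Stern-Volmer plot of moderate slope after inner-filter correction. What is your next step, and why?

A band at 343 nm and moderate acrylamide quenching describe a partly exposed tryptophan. But would this domain be dark in the ultraviolet without Trp104? W64F removes the other tryptophan and leaves the tyrosines. Excitation at 295 nm avoids them only while they are neutral, because tyrosinate absorbs there and emits around 340 to 345 nm, just where my band lies.

Free tyrosine has a pKa above 10, so less than one percent would be ionized at pH 8. Nearby charges and hydrogen bonds can shift a pKa by two units or more, however, which could ionize a large share of one residue. Meanwhile, the flavin may be dimming Trp104 through energy transfer. Buffer subtraction would leave any tyrosinate signal intact, and overlapping emitters can give one band and a nearly straight quenching plot.

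That makes mistaken identity a real risk. I cannot work out these tyrosines' pKa values or brightness from the facts in hand, so their contribution has to be measured.

My next step is to replace Trp104 in the W64F background and record this tryptophan-free protein at the same concentration, pH and settings, confirming that it still holds flavin. I will use the 343 nm band to justify the linker only if it largely disappears. I am confident that this control is needed, although Trp104 may still prove exposed.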